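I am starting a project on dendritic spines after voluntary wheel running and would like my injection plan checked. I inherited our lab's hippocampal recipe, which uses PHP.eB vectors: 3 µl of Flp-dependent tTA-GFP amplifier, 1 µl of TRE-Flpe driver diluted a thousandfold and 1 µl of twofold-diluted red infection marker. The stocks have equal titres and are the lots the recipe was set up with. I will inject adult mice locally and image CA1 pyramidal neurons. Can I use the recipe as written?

Scattered bright neurons appear because, in a small share of infected cells, leaked Flpe recombines an amplifier genome. The resulting tTA drives more Flpe and more fluorophore, while neighbouring cells remain dark. The chance of switching depends on genome copies, promoter activity and TRE leakiness.

Borrowed recipes therefore cause trouble when they move to another cell type. Purkinje cells, for example, need some 30–300 times more driver than the hippocampus. You are imaging CA1 neurons with the same stocks for which this hippocampal recipe was made, so that mismatch is absent. Use it as written.

1. Confirm the arithmetic. The ratio is (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). Your titres cancel, leaving (1 ÷ 1,000) ÷ 3, or 1:3,000. This is within the usual CA1 range of 1:10,000 to 1:1,000.

2. Prepare the driver by three successive tenfold dilutions, mixing well each time. Combine it with the amplifier and marker in your stated volumes. The amplifier makes up 60%, as it should. Do not dilute the final mixture, because activation declines nonlinearly with genomes per cell.

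3. Inject about 250 nl into CA1, using the same mixture for running and control animals.

4. Wait three weeks, then section the tissue and examine native fluorescence.

5. Count green neurons among red pyramidal cells as a routine check. Expect a few percent up to about a tenth. A weak red signal would point to a delivery problem.

6. Image spines on separable dendrites a little way from the injection centre, where labelling is less dense.

If the running schedule extends well beyond three weeks, check cell health, since prolonged tTA and Flpe expression may be toxic. There is no reason to adopt a driver-rich mixture here, as it would only crowd the dendrites you want to measure.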